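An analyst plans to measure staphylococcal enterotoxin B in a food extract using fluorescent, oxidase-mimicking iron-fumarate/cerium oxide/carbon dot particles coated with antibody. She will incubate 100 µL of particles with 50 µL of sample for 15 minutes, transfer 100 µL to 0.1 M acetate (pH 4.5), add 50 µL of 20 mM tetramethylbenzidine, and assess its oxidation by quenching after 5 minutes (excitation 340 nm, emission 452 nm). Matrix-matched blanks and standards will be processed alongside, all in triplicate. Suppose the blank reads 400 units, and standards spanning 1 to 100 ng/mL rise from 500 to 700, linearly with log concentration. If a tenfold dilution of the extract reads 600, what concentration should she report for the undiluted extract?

Toxin binding inhibits the particles' oxidase activity, so less oxidised tetramethylbenzidine forms, quenching weakens and fluorescence rises with concentration. Food components could also affect oxidation, but the matrix-matched blanks and standards share those effects. They also undergo the same volume transfers, so only the extract's initial dilution needs correcting.

The standards rise by 200 units over two decades, giving fluorescence = 500 + 100 × log₁₀(concentration in ng/mL). A reading of 600 therefore corresponds to 10 ng/mL, in the middle of the calibrated range. Subtracting the blank from every reading gives the same result. Multiplying by ten, she should report **100 ng/mL** for the undiluted extract.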